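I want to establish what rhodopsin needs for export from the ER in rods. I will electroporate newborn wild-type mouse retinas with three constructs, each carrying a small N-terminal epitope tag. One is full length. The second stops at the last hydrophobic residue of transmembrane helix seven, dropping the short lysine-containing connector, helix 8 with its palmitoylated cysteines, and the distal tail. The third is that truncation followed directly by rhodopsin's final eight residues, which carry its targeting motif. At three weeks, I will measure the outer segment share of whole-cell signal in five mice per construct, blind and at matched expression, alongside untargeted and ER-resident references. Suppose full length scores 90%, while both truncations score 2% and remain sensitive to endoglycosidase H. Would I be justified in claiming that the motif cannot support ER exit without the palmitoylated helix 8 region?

A fall from 90% to 2% is far beyond plausible scoring error with five mice per construct and blind measurement. Matched expression argues against overloading the ER. The N-terminal tag sits near rhodopsin's glycosylation sites, but the full-length protein carries it and travels normally. Endogenous rhodopsin might escort a mutant outward, though it evidently has not done so to any useful extent. Endoglycosidase H sensitivity needs care, since even mature rhodopsin has lightly processed glycans, but a distribution matching the ER reference would make retention convincing.

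What would the added eight residues actually be able to do in that position? They must be recognised by cytoplasmic proteins, and normally they lie at the end of a long, flexible tail. I have attached them directly to the last hydrophobic residue, where a binding partner may have no room to reach them.

They may not even face the cytoplasm. Positive charges beside a transmembrane segment help anchor that end on the cytoplasmic side, and I removed the connector's lysine along with helix 8. Helix seven is already an imperfect membrane anchor, containing polar residues and the retinal-binding lysine. The added sequence, ETSQVAPA, restores no positive charge and puts a glutamate at the boundary. Helix seven could therefore sit incorrectly or slip into the ER lumen, taking the motif with it.

In that case, both truncations would be misfolded and held by quality control. Both would score about 2% and keep immature glycans, whether or not helix 8 has any specific role in export. Their agreement cannot reassure me, because they share the same suspect junction.

I would not make the claim. I could say only that the motif fails to rescue this particular truncation, and I am unsure which defect is responsible. I would next build a construct that keeps the native connector and replaces helix 8 with a hydrophilic, cysteine-free spacer, placing the motif at its normal distance. Before interpreting its location, I would confirm by selective permeabilisation that a C-terminal antibody can reach the motif from the cytoplasm.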